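What does it take to win a ranking without deserving to? I have been reading about protein interaction predictors, which can do it by nominating proteins that bind themselves. Those guesses come true far more often than others, so accuracy soars while almost no new partners are found.

Bacterial colonies ranked by surfactant halos offer another route. Width rewards travel through the plate, so a strain with the most active extract can lose, probably because its peptides dissolve poorly and stay put. Each contest pays for something besides its advertised quality.

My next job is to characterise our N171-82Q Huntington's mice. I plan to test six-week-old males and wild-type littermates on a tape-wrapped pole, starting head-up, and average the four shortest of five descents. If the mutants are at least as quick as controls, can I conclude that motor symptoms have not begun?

My stopwatch also pays for more than one thing, so it will favour whichever group has a shortcut. A slide could be my equivalent of an easy self-pair or a mobile surfactant, and keeping the shortest trials could enrich for slides. That mechanism is untested, but I risk dating onset too late.

Young N171-82Q mice can descend faster than controls despite rotarod deficits, so the conclusion would not follow. Since the picture varies from lab to lab, I must establish the direction on our pole. I will film the trials, separate starting latency, turning and total time, and count slides and falls. Then I will reanalyse controlled descents alone, report exclusions by genotype, and run the rotarod before calling any mouse presymptomatic.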